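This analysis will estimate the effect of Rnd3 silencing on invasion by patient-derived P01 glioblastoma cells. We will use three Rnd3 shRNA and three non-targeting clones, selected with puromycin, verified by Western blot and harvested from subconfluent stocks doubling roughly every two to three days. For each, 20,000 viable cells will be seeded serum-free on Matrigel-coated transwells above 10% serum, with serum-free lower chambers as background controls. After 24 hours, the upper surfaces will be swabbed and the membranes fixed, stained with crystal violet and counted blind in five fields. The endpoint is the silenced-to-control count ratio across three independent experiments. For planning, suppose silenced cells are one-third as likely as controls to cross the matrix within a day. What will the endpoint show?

The count under each membrane reflects how many cells crossed and any division along the way, so I first want to know how much growth could contribute. Rnd3 silencing could plausibly alter proliferation. With a doubling time of two to three days, however, cells multiply only about 1.26- to 1.41-fold in 24 hours, and probably less after harvesting and seeding without serum.

If silencing stopped division completely while controls grew at full speed, a true ratio of 0.33 would read as roughly 0.24–0.26. If silencing doubled the growth rate, it would read as roughly 0.42–0.47. Those are generous extremes, especially since the silenced clones grow well enough to be expanded, and both still show a clear reduction. To create or erase a threefold difference, one group would need about 1.6 extra doublings in a day, when the expected total is at most half a doubling.

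I also wonder whether anything saturates or runs out. Assuming a standard 24-well insert, there is about 0.3 cm² of membrane with a few tens of thousands of pores. Even if 10–20% of the 20,000 cells cross, that is only 2,000–4,000 cells, so neither the pores, the underside nor the supply of cells should be limiting. The serum gradient will weaken over the day, but it does so for both groups, and the serum-free lower chambers will show how much crossing occurs without it.

I therefore expect a silenced-to-control ratio of about 0.33, or roughly 67% fewer cells on the underside. For example, 90 cells per control field would correspond to about 30 per silenced field. A realistic growth difference would move the ratio by only a few hundredths, so the endpoint should correctly show reduced invasion as designed.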